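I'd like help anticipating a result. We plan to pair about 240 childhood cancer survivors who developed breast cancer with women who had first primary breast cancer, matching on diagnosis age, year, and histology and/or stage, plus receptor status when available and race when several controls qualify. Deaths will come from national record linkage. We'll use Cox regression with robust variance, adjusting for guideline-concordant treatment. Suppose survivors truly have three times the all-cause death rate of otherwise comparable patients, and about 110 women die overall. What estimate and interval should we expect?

If your estimate came out wrong despite good matching, I would first suspect the treatment adjustment. Earlier radiation or anthracyclines can restrict breast cancer treatment, so adjusting for concordance could remove part of the effect of being a survivor. However, even if non-concordant care raised mortality by half and affected 30% of survivors against 15% of controls, it would move a ratio of 3 only to about 2.8. Much of the excess probably comes from other cancers and cardiopulmonary disease, which this adjustment leaves largely intact.

Incomplete matching on stage or receptor status could also go unnoticed, for example if surveillance finds survivors' tumors earlier. With most pairs reasonably matched, I would expect a modest downward shift, small beside your sampling error.

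Precision depends mainly on the deaths. With equal groups and similar potential follow-up, your 110 should divide into roughly 80 survivors and 30 controls. The standard error of the log hazard ratio is then about √(1/80 + 1/30), or 0.21, and robust variance should change that little.

You should expect a hazard ratio near 3, with a 95% interval of roughly 2.0 to 4.6, clearly excluding 1. Report it with and without treatment adjustment, expecting the adjusted figure to be similar or slightly lower.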